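When does one mean several? Take a Candida yeast missing an enzyme that separates daughter from mother. In rich broth its cells stay attached, and a cytometer records each cluster as a single, unusually bright cell. The count drops while the apparent signal per cell rises.

Or take neural responses, grouped statistically to discover how many task variables they represent. The best-scoring answer tends to be low, probably partly because related variables fall into one group. Nothing physically sticks, but again the method lumps distinct things together.

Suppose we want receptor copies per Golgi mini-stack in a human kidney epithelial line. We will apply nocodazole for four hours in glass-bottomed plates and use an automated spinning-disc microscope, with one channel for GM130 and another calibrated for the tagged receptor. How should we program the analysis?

The software's object is our yeast cluster or statistical group. If it encloses two stacks, we undercount stacks and exaggerate their receptor load.

In endothelial cells, about half the objects can remain dimers after nocodazole, inflating the mean 1.5-fold. The evidence across labs is mixed, and our cells and timing differ, so we must check. First look for pairs by electron microscopy and measure a single stack, for which 0.6 μm is only the endothelial value. Have the program deconvolve, divide each GM130 object's length by our unit, and round to at least one. It should report the dimer fraction and total receptor divided by total stacks.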